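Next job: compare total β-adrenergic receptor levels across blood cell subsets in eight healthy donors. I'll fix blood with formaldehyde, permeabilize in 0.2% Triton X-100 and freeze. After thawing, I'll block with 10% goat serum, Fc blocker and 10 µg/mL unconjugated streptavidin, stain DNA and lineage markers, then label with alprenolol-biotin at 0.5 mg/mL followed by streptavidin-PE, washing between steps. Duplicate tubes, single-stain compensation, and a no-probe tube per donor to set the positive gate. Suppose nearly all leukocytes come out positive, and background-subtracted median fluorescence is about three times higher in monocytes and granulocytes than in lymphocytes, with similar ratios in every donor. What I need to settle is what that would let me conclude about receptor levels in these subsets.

Let's start with the concentration. For a conjugate of roughly 500 to 1,000 daltons, 0.5 mg/mL is around 0.5 to 1 mM. Alprenolol binds β-receptors at about nanomolar levels, so even allowing for affinity lost to the tag, we are far beyond saturation. It is also a lipophilic amine, and we are offering it a whole cell's worth of fixed protein and residual lipid. Meanwhile, formaldehyde and Triton may have damaged the receptor's binding pocket.

How much sticking would matter? Leukocytes carry roughly a few thousand receptors each, a dim signal even with PE, so retaining a minute fraction of the probe would swamp it. Serum and Fc blocker do not prevent that, and streptavidin only masks endogenous biotin. Our no-probe tube removes autofluorescence and streptavidin-PE background, but cannot show where the probe itself sticks.

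Now we look at the pattern. Monocytes and granulocytes are larger and richer in granules and protein than lymphocytes. Near-universal staining with a threefold difference is just what nonspecific retention would give, and it would repeat across donors because those cell properties do.

So we could conclude only that myeloid cells retain more probe, most likely nonspecifically, and we could not rank receptor levels. Before using eight donors, we should titrate down into the nanomolar range with and without excess propranolol, roughly 1 to 10 µM, and test receptor-positive and knockout cells processed identically. Only saturable, displaceable signal counts. If none survives, we should use radioligand binding on sorted, unfixed subsets.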